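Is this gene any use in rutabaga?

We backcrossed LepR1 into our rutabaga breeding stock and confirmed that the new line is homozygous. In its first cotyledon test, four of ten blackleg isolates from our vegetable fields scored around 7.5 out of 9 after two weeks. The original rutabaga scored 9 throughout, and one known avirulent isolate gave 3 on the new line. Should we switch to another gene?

What stands out is that LepR1 now sits in a new genetic background, checked with just one avirulent isolate. In canola, some backgrounds weaken the response until isolates that the gene normally restricts look virulent. Other avirulent isolates stay low on the same plants, so your 3 does not validate the line.

Leave the four unclassified and run this test before switching.

1. Sow verified Topas-LepR1, plain Topas and both rutabaga lines.
2. Inoculate each with the four isolates, several avirulent references and a virulent reference.
3. Rate about 32 lesions on eight seedlings per combination at days 10 and 14. Repeat any test whose susceptible parent fails to exceed about 8.

Provided the references behave, an isolate held to about 2–5 on Topas-LepR1 is avirulent, which points to weak expression in your rutabaga. One that damages Topas-LepR1 nearly as much as Topas is virulent.

The evidence for this effect comes from few isolates on canola. Your avirulent references will help show whether rutabaga behaves likewise. Usefulness in the crop still needs field testing.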